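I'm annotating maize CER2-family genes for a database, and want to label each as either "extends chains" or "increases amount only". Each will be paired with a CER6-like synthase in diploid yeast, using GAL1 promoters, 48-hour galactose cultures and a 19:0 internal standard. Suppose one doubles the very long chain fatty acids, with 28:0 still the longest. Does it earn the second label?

The word "only" turns something unseen in one assay into something a protein cannot do. That is risky whenever an assay uses living cells, because their growth conditions help determine which abilities show.

Your unseen product is 30:0, and the observed endpoint, 28:0, is simply yeast's own. The doubling would be real, but you might file an extender in the wrong class, and database users would inherit the error.

Maize pairs can in fact earn either label depending on how they are expressed. Those that stop at 28:0 under your protocol can make 30:0 with the constitutive GPD promoter and 72 hours in glucose. Which change matters is unknown. Use all three in a wild-type diploid, look for a longer product absent from empty-vector and both single-gene controls, and confirm in a second diploid. Until then, enter "increases amount; extension unresolved", with the promoter, medium, time and host.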